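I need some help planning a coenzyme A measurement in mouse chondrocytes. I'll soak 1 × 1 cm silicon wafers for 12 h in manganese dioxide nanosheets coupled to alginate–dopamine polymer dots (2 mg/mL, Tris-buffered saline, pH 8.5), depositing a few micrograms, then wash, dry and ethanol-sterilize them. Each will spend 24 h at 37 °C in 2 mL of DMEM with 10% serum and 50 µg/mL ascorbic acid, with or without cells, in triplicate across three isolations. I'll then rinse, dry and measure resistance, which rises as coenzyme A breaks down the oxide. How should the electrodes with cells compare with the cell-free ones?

Suppose the replicates agree and the cell-free electrodes give a consistent reading, yet the cells appear to produce no coenzyme A. The cause would be something acting on both groups, which their comparison alone cannot reveal.

Ethanol and prolonged soaking are candidates, since either might loosen a dip-coated film. However, catechol groups adhere well, alginate is insoluble in ethanol, and brief ethanol exposure at room temperature should reduce little oxide. These steps would have to remove most of the film to erase the response, and a modest baseline shift is more likely.

Ascorbic acid is much more serious because it rapidly reduces MnO₂ to soluble Mn²⁺, including near neutral pH. At 50 µg/mL, 2 mL contains 100 µg, or about 570 nmol. Even if a 3 µg deposit were entirely MnO₂, it would contain only about 35 nmol. The reaction is roughly one to one, giving at least a fifteenfold excess. Ascorbate does oxidise in medium over hours, but its reaction with thin nanosheets should take minutes to perhaps an hour or so. By comparison, a million cells contain very roughly 0.1 nmol of coenzyme A, almost all of it intracellular. Subtracting the blank cannot recover a signal once the sensing oxide has gone.

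The electrodes with and without cells should therefore both rise to about the same high resistance, with any small difference more likely due to cell residue than to coenzyme A. This can be confirmed before using cells by comparing fresh electrodes with ones soaked in medium with and without ascorbate, then challenging each with coenzyme A. Sensing should be done in ascorbate-free buffer after washing the cells. Even then, cellular coenzyme A may be below detection, and glutathione in lysates would also reduce the oxide, so an enzymatic assay or LC–MS of cell extracts is the better way to quantify it.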